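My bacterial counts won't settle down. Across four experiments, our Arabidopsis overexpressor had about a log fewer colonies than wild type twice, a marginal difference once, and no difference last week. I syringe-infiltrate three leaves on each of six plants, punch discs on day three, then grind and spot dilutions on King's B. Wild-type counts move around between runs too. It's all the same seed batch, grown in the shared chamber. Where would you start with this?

I'd start with the inoculum and the conditions after infiltration, because your wild type is moving too. Plot the log counts for both genotypes by experiment. If the difference disappears when wild type is highest, the bacteria are probably reaching a plateau and the overexpressor is catching up. If it disappears when wild type is low, the infection was too weak to separate them.

Assuming this is Pseudomonas syringae DC3000, streak fresh from the glycerol stock, harvest an actively growing culture, and wash it in 10 mM MgCl2. Dilute serially to OD600 0.0002, roughly 100,000 CFU per ml, use it within an hour, and plate some to check the dose. Take day zero discs from extra plants to confirm equal delivery, and sample on day two as well as day three to catch a difference before it plateaus.

The shared chamber is my next suspect, particularly humidity, which strongly affects bacterial growth. Put a logger beside the plants, mix genotypes within trays, and use plants of the same age, around four to five weeks. Water the day before, infiltrate equivalent leaves at the same hour, let them dry, and keep dome use identical between runs.

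If wild type steadies but the overexpressor still varies, look at the transgene. One seed batch can still segregate or silence, so confirm that it is homozygous and freeze tissue from each plant's infiltrated leaves to compare expression with counts. Uninfected leaves can mislead, because infection may shift 35S output either way or induce the native gene enough to erase your line's transcript advantage. Results differ between labs, so check yours against mock leaves and infected wild type, on day one and when you count, measuring protein too if you can. A second independent line is the best fallback.

For the next three runs, use eight plants per genotype, pool each plant's discs as one replicate, and count duplicate spots with roughly 10 to 50 colonies. A susceptible control such as pad4 or sid2 will show whether each run could resolve a difference. Analyse log CFU per square centimetre with experiment as a block, keeping your four existing runs in. The resistance may well be real, but smaller than a log or dependent on conditions.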